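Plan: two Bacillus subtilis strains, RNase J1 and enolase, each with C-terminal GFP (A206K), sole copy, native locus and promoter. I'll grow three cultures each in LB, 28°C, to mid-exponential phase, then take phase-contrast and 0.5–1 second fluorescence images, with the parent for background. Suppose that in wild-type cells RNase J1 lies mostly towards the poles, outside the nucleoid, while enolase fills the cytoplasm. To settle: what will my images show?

The first consideration is whether movement during the exposure could erase the pattern. At roughly 1–5 µm²/s, a free protein explores much of a 4 µm cell within a second or so. That blurs individual molecules, but the image records their average distribution. The nucleoid and surrounding ribosome-rich regions rearrange over minutes, so polar enrichment will survive a one-second exposure in immobilised cells.

Brightness matters next. Rough abundances are a few thousand RNase J1 molecules per cell and tens of thousands for enolase. The former should exceed the parent's autofluorescence, while the latter may be around ten times brighter and could saturate the camera, which a shorter exposure readily fixes. GFP maturation, roughly 10–30 minutes against a doubling time of 40–60 minutes at 28°C, leaves most molecules fluorescent and costs brightness without shifting the pattern.

Tag-driven clustering could create false foci because both proteins oligomerise. However, A206K weakens GFP dimerisation to a dissociation constant of tens of millimolar, far above cellular concentrations of tens of micromolar or less. As each fusion is the sole copy, serious loss of function would also show as poor growth.

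The images should therefore reflect the wild-type distributions. RNase J1–GFP will appear in broad zones towards the poles, with weaker signal over the nucleoid region and sometimes a band between separated nucleoids in longer cells. Enolase–GFP will be brighter and fill the cytoplasm fairly evenly, while the parent will show only faint background.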